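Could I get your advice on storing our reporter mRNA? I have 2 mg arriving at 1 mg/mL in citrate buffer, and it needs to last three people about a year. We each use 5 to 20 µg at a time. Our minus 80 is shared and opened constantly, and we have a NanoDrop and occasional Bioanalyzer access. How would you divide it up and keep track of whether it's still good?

I'd keep it at 1 mg/mL in the supplied citrate and split it into single-use aliquots plus a reserve. It should comfortably last a year at minus 80, as RNase contamination and repeated thawing are bigger risks than door openings.

Thaw it once on ice, mix gently, and divide it into RNase-free, low-binding tubes with tight caps:

- Make 40 aliquots of 10 µL and 20 of 20 µL for everyday use, totaling 800 µg.
- Make six 5 µL aliquots as untouched quality references.
- Split the remainder into about six tubes of just under 200 µL, and subdivide one whenever the working supply runs low.

That way, almost nothing is thawed more than twice after arrival. Label the tubes beforehand and freeze them on dry ice. Avoid volumes below 5 µL or dilute stocks, which lose proportionally more to drying and adsorption.

Keep the boxes at the back of a lower shelf, with the reserve and half the references in a different freezer if possible, in case yours fails. Give each person a working box and take tubes out onto dry ice so the rest stay frozen. A leftover can be refrozen once if you mark the cap, but never return it to a stock tube.

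For tracking, I'd do three things:

- Record a NanoDrop reading on arrival, blanked with citrate. Use it for concentration only, because degraded RNA still absorbs.
- Run a Bioanalyzer trace on arrival and at about six and twelve months, after heating a diluted sample at 70°C for two minutes. Compare the fraction in the full-length peak and ignore the RIN, which depends on ribosomal RNA.
- Log the aliquot batch and signal from a standard transfection whenever you run one.

If expression drops, transfect a working aliquot beside a reference. If only the working aliquot is weak, replace that batch from the reserve. If both are weak and the trace is unchanged, check the cells and transfection reagent first.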